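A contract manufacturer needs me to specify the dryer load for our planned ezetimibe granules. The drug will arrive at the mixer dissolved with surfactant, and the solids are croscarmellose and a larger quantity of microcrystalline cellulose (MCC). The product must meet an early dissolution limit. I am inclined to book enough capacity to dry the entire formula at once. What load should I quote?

An early dissolution reading reflects how quickly drug leaves the granules, and high solubility or low crystallinity cannot assure that. Drying ezetimibe with the MCC halves this reading compared with blending MCC in afterwards, probably by enclosing the drug in cellulose.

Experience differs from lab to lab with other drugs, so I will request pilot dissolution of both routes against a dry blend, in triplicate at 10 and 45 minutes. I will quote a dryer load of croscarmellose plus drug solution, with MCC going into a blender downstream.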